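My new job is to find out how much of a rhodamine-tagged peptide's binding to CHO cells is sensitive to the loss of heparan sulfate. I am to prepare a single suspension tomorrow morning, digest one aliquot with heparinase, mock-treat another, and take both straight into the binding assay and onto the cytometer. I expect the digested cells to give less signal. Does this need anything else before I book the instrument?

My negative cells will be made from the same suspension as my positive cells, minutes before use. That settles the worry I would have with a glycosaminoglycan-deficient mutant, whose stock can carry heparan sulfate-producing cells that take over during a few weeks of growth and disguise real dependence. There I would stain at the assay passage and subclone or replace a mixed culture. Here nothing is grown apart, so no such takeover can occur. I will book the cytometer, compare the background-corrected aliquots, and report the decrease as heparinase-sensitive binding.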